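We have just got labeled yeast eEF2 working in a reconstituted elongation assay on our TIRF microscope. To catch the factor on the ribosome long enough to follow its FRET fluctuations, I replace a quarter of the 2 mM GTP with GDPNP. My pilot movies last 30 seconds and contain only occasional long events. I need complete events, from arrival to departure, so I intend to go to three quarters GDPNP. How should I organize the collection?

More analog may lengthen your events until they outlast both the movie and the dye. Bacterial EF-G seems to leave a GDPNP stall by exchanging the analog for GTP in place, so analog-rich mixtures stretch its stalls severalfold. That is a kinetic inference, and eEF2 needs its own test.

Run GDPNP:GTP ratios R of 0, 1/3, 1 and 3, always totaling 2 mM. For planning only, use the unvalidated guide τ ≈ τ0(1 + R), where τ0 is the analog's residence time in the pocket. It predicts that your proposed change triples the dwell, and you should allow another factor of two. Record for several minutes and dim the laser until bleaching takes roughly ten times that dwell.

At each ratio, fit two exponentials by maximum likelihood, censoring unfinished events and leaving both the slow lifetime and its fraction free. A growing lifetime with unbroken fluorescence supports exchange, whereas a growing fraction alone suggests a fixed lifetime.

Then collect your FRET data at whichever ratio yields the most complete long events per movie.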